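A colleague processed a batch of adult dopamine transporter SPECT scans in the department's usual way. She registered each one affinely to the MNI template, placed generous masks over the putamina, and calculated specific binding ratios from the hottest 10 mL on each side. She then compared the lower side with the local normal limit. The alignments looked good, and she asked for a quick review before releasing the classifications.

The detail that matters is the identical 10 mL taken from heads that were enlarged by different amounts. Striatal volume scales only as intracranial volume^0.4, so stretching a small head to fit the template leaves its striatum too large. The selection then covers just the brightest core, raising the ratio and possibly concealing disease. Large heads err downward, however good the alignment looks.

Before release, she should obtain DET, the absolute determinant of each affine's 3 × 3 part, from native to template millimeters without voxel scaling. Values should center near 1.4 and be higher for smaller heads. She should then average **N = round((10,000 mm³ / voxel volume) × DET^0.6)** hottest voxels per side, ensuring that the masks have room to spare. Dividing by reference uptake and subtracting one gives the new ratio.

The lower side still decides, but the limit must be rederived because normal values drop about 10%. Since support across cameras is thin, she should verify that normal ratios now cluster more tightly and depend less on DET.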